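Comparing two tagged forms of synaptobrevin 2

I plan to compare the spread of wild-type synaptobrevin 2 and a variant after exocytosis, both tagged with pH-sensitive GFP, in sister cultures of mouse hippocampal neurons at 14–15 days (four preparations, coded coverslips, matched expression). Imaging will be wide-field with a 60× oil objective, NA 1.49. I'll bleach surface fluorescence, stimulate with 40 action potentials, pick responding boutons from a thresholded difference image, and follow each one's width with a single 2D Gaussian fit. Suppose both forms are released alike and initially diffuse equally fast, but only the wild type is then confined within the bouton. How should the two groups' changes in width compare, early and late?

Let's write the fitted variance as three pieces: optical blur, the spatial spread of the release sites, and the movement since fusion. Only the last grows with time, initially as 2Dt along each axis, so we compare changes in squared width from the end of the stimulus.

What if one of our spots contains several release sites? Their spacing makes it broader from the start, but approximately as a fixed offset, which we subtract. Widely separated sites would fit poorly and could blunt the measured growth. To create or erase a group difference, though, such spots would have to be very common or unevenly shared between groups. With sister cultures, equal release and the same selection rule, we expect mainly extra scatter, and we can exclude obvious doublets.

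We should also ask whether one Gaussian can follow the unconfined variant. As it runs into the axon, it forms dim tails that the fit partly ignores, so we will underestimate its spread, and eventually we may be fitting only a faint remnant in the bouton. To hide the difference altogether, escaping protein would have to vanish into the background almost as soon as it passed the wild type's boundary. With the surface background bleached and protein leaving over seconds, we should have a useful interval before that happens. A generous fitting window and a look at intensity along the axon will tell us when the fits stop being trustworthy.

So early on, we expect the two curves to rise together with the same slope, giving the same apparent diffusion coefficient. Later, the wild type should bend over to a plateau set by its confinement region, while the variant keeps broadening and reaches a larger change in width, although its curve may also flatten as the signal fades. Confinement alone gives a wild-type plateau, and an actual decline would suggest something additional, such as reclustering.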